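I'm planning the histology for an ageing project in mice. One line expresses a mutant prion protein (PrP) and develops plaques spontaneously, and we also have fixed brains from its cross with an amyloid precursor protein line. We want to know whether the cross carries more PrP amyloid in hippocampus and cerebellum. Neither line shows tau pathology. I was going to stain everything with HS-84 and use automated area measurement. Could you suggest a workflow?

A fluorescence image records where a dye finds suitable binding sites, and these vary among amyloids. Brightness does not identify the protein, and darkness does not exclude amyloid. In human Gerstmann–Sträussler–Scheinker disease, HS-84 and pFTAA label A117V neocortical plaques but can leave F198S cerebellar cores unlit while staining a border that is probably amyloid-β (Aβ). Different filament folds might explain this, though that remains a hypothesis.

Your cross could therefore look more heavily affected purely through Aβ, even with every PrP core missed. The lack of tau offers no protection. The human evidence is limited and qualitative, so test your own material as follows.

1. For each line and region, prepare four adjacent sections. Use thioflavin S, HS-84, an antibody to the middle of PrP, and an Aβ antibody. Terminal PrP antibodies can miss cores. Reserve formic acid retrieval for the antibody sections.
2. Process tissue known to bind HS-84 alongside them. If it glows while your cores remain dark, the staining run is not to blame.
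3. Identify cores from thioflavin S and PrP staining alone, then grade HS-84 in centres and borders separately. This is the decisive comparison, because a bright ring easily passes for a labelled plaque.
4. Examine Aβ in every mouse, including around cores that are themselves Aβ-negative. Where HS-84 forms rings, test their identity by double labelling.
5. Keep HS-84 if it reproduces the confirmed cores. If it does not, use thioflavin S for both lines.
6. Check the automated masks against both immunostains. Remove Aβ plaques and borders, remembering that thioflavin S also binds them and can fuse border and core into one object.
7. For each animal and region, compute 100 × confirmed core area / sampled tissue area, and compare the lines on that value.

Present total PrP immunoreactivity as an additional outcome. It includes diffuse deposits, so it cannot stand in for amyloid load.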